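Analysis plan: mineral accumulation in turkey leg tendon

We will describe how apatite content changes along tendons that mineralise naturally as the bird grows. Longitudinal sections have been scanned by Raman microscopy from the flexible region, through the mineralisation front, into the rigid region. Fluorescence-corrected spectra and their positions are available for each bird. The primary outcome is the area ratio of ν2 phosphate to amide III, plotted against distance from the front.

**Rationale.** The numerator will come from a fit that separates mineral from matrix. In bone, the collagen-rich matrix produces a shoulder near 393 cm⁻¹, spanning roughly 380–410 cm⁻¹, and we expect it in tendon too. Plain integration could therefore show apatite ahead of the true front. A baseline pinned to the shoulder would remove genuine phosphate signal.

**Preparation.** We will analyse 375–500 cm⁻¹. Leftover background will be removed with a straight line between 370–378 and 495–505 cm⁻¹. No anchor will lie on the shoulder or on the matrix band at 520–545 cm⁻¹.

**Model.** Five non-negative Gaussians will first be fitted to the average spectrum. One, restricted to about 388–397 cm⁻¹, will represent matrix. Four, initialised at 420, 430, 450 and 460 cm⁻¹, will represent phosphate, with widths capped to stop them absorbing the shoulder. Individual spectra will then be fitted with centres and widths held close to this solution.

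**Outcome.** Only the four phosphate areas, each 1.0645 × height × full width at half maximum, will be summed and divided by amide III. They will not be analysed separately. The ν1 width will be reported alongside, because poorer crystallinity increases relative ν2 area.

**Quality control.** We will require unstructured residuals at 380–410 cm⁻¹, totals insensitive to initial values, and a matrix component that varies with amide III. Support for this model is limited and comes from bone, so we will verify it in tendon. Hypochlorite-treated mineralised tendon should fit without the fifth Gaussian. An EDTA-demineralised section, scaled to each spectrum's amide III, will estimate organic intensity remaining under the phosphate components.

**Contingency.** Should noise prevent stable fits, we will integrate 410–460 cm⁻¹ over the same baseline and declare the residual matrix contribution. Neither measure will be presented as absolute mineral content.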